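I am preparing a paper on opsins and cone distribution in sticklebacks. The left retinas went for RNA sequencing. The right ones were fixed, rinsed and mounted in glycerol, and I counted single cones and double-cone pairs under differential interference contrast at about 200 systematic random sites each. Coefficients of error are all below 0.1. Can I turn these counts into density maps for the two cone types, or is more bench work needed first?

You can make the maps from the counts you have.

In an opsin project, I would first check whether the counted retinas had been through wholemount in situ hybridization. That procedure can depress densities and shift peaks, probably by removing patches of photoreceptors. In that event, the probe should be used to establish which cone type expresses the opsin, and a fixed, unhybridized retina should supply the numbers. Yours were only fixed, rinsed and mounted, and the RNA work used the other eye, so there is no such loss to make up for.

Convert each count to a density by dividing by the frame area in mm². Keep the two cone types separate, and state that double cones are reported as pairs. Plot the values on each oriented retinal outline and smooth them with a Gaussian kernel matched to your sampling interval. If a peak spans only a few sites, count a finer grid there on the same slide. Then report peak densities and locations for each fish as measured.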